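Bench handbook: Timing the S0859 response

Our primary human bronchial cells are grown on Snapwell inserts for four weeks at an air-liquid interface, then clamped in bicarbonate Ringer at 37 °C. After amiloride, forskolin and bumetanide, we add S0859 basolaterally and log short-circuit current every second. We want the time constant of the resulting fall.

Keep S0859's small initial rise out of your fit, because it distorts τ.

1. Measure it in CFTR-blocked sister inserts, where it persists. Its inhibition by CaCCinh-A01 suggests calcium-activated chloride channels, though evidence is limited.
2. Start fitting after it ends, so opposing currents no longer overlap.
3. To fit earlier, pretreat with CaCCinh-A01. Verify suppression and intact CFTR current, since neither is guaranteed.
4. Alternatively, subtract the baseline-corrected sister trace, provided it returns to baseline. S0859 sometimes lowers current without CFTR, and subtracting that removes real inhibition.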